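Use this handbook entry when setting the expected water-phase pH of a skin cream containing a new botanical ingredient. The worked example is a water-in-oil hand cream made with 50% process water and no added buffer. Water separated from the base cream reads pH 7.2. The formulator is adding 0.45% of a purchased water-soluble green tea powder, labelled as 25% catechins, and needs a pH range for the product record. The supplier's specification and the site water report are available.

Base the prediction on the ingredient as supplied. Catechins have pKa values near 8, but an estimate from them alone can be two or more units too high. They keep best near or below pH 4, so the powder may have been acidified.

1. Search the specification for acidulants, carriers and solution pH. A low active content suggests a blend. Here three quarters of the powder is unexplained, and a few percent of acid could overwhelm the water's buffering.

2. Divide the dose by the water fraction, because the powder dissolves in that phase. In the example, 4.5 g/kg divided by 0.50 gives about 9 g/L.

3. Allow provisionally for a pH a little above 4. This is a planning figure with little evidence behind it, particularly for creams. Other brands, purified catechins, buffered bases and very alkaline water may give a much smaller fall.

4. Dissolve the actual lot at that concentration in process water and measure it before setting limits. This step matters most, because it captures every acid present, whether declared or not.

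5. Prepare the same concentration in distilled water. If it starts below pH 4.5, titrate it to 4.5 with standard base. Compare the base used with the process water's alkalinity, both in milliequivalents per litre. Expect a pH below 4.5 if the base demand is larger, and a higher pH otherwise. This lets you anticipate changes in the water supply.

6. Confirm the value in the finished cream, since other ingredients may shift it. Warm a covered sample at 80 °C until it separates, centrifuging if necessary. Read the water at room temperature beside that from an extract-free cream.

7. Include a base cream acidified to the same pH in any antioxidant test. Acidity alters metal solubility and catechin stability, so its effects could otherwise be credited to antioxidant content.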